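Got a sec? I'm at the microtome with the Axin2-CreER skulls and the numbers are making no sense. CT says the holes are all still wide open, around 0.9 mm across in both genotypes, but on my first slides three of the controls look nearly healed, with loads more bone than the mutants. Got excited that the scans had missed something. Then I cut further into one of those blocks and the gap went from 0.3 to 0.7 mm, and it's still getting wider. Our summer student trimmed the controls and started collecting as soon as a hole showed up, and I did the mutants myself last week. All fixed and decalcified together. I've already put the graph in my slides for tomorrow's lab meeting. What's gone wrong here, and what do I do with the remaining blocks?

You're almost certainly cutting the controls near the edge of the hole, and the CT is right. A section that grazes a round defect shows a short gap with lots of old bone on either side, which looks like healing. The student collected from that edge, while you probably trimmed further in, so section depth got mixed up with genotype. The widening gap is the giveaway.

In a 0.9 mm circular hole, a 0.3 mm gap is only about 25 microns in from the edge, and 0.7 mm is about 170 microns in. The center is at 450, so that block has roughly 280 microns to go. Real holes are irregular, so treat that as a guide and stop coarse trimming now.

Keep the block angle unchanged, cut numbered serial ribbons at your usual thickness, and check an unstained section every 50 microns. As the gap nears that animal's CT width, save everything until it clearly starts narrowing. The width changes very little for about 100 microns either side of the center, so take the middle of that plateau. Do the same for the remaining blocks, and check your mutant slides against their scans too. Then measure three sections per animal, at the center and 50 microns either side, blinded and averaged to one value.

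If a block never approaches its CT width, reslice the scan in your cutting plane and match landmarks. If the center has already been lost, leave that animal out of the central histology measurements and keep its CT result. The edge sections are handy for testing antibodies.

Pull the graph from tomorrow's slides. Show the CT, say that the defects remain open with no evident difference in diameter, and add that matched histology is underway. Your 0.3 and 0.7 mm sections side by side would explain it nicely. Afterwards, add the centering rule to the protocol, since starting at the first sign of a hole is an easy mistake.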